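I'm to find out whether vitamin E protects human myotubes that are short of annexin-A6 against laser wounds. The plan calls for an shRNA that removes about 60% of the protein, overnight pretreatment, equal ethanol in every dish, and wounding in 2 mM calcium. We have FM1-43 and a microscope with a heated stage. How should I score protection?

The solvent is the obvious worry, but every dish gets the same amount. I'm less comfortable that the handiest readout, dye entry, covers a few minutes, while protection means living through the injury.

An early sign flatters the result whenever success has further requirements. Bacillus spores can nearly all keep a plasmid's resistance marker while many lack the fluorescent label it encodes, which must also be made, mature and stay attached.

Slowed dye entry would be my resistance marker. After partial knockdown, about half the traces can creep upward or level off too high to classify, probably because residual protein varies between cells. If vitamin E merely turned obvious failures into doubtful ones, I could report protection in cells that go on to die. Labs' results are mixed, so I'll compare traces with fate in a pilot.

My endpoint will be whether each cell is still there an hour later. First I'll check that depleted myoblasts fuse, and if they don't, transduce about eight hours into differentiation. I'll grow them on gridded glass, photograph and number targets and unwounded neighbours, then wound and record the dye. Loss only stands for failed repair if the neighbours stay put and the remaining cells pass a viability stain, so I'll check both. At one hour I'll rephotograph, and compare missing cells over all wounded cells, with and without vitamin E, whatever their traces showed.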